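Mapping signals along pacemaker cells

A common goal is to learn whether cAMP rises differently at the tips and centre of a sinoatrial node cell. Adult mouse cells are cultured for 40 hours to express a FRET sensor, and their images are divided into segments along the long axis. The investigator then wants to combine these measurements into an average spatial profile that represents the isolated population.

Culture the cells in 20 µM (S)-nitro-blebbistatin, washing it out before recording. A representative profile depends on retaining length and spindle fraction, and this drug maintains both. With customary 10 mM BDM, as with no uncoupler, cells shorten and round, leaving a fresh-looking minority to supply the map. Ordinary blebbistatin near 6.5 µM preserves length but loses some spindles and autofluoresces.

Because outcomes vary between laboratories, check before pooling profiles. Compare random, wide fields at 0 and 40 hours for midline length and the elongated fraction of all cells, counting rounded ones.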